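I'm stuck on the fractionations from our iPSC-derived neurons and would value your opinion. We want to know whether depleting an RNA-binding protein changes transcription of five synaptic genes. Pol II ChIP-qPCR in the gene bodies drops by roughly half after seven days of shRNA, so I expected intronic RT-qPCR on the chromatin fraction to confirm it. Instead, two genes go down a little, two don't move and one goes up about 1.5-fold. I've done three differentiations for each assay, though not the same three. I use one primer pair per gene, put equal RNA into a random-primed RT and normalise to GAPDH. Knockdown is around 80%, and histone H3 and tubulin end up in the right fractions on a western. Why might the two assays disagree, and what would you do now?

My best bet is that knockdown also slows splicing. Intron abundance reflects both synthesis and removal, so longer-lived introns could mask reduced transcription. Normalisation is next, since equal RNA input and GAPDH can hide a global decrease. Differentiations may also differ, and lower Pol II occupancy could reflect faster elongation or poorer ChIP recovery.

I'd work in this order:

1. Test two or three more introns per gene in your existing cDNA, with no-RT controls, avoiding known binding sites. Compare unspliced and spliced junctions too, which excludes any excised introns left on chromatin. Disagreement between introns or a higher unspliced fraction points to processing.

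2. Renormalise to introns of several control genes, since GAPDH mRNA in chromatin partly reflects carryover. Next time, add spike-in RNA per cell equivalent before extraction to expose global changes.

3. Split three new differentiations between both assays, including control gene bodies and spike-in chromatin for ChIP. Add day three or four, if the protein is depleted by then, to limit secondary effects.

4. Tile one long intron in total and chromatin RNA, calibrating primers on genomic DNA. Reduced initiation alone gives flat knockdown/control ratios. If control total RNA declines 5' to 3', as expected, a rising ratio suggests slower splicing, which lifts the low end proportionally more.

If the assays still disagree, measure RNA purified after a 10 to 15 minute pulse of 500 µM 4-thiouridine, with a labelled spike-in. Less new RNA despite steady chromatin intron levels would support reduced transcription with slower processing.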